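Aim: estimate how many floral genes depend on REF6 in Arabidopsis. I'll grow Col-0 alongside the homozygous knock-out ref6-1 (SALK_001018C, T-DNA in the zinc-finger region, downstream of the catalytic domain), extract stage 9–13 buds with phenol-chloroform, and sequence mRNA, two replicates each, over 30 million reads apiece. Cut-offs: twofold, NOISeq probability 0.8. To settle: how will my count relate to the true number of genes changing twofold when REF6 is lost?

Let's imagine that the count turns out wrong even though the plants are homozygous, the replicates agree and the sequencing is deep. Working backwards, we find one assumption that none of those checks touches, which is that ref6-1 has no REF6 activity. Even RT-PCR across the insertion would only show that the full-length transcript is gone.

If we draw the protein, the JmjN and JmjC catalytic regions come first and the zinc fingers sit at the far end. The insertion leaves the promoter and the catalytic coding sequence intact, so an upstream transcript is quite likely, and it could yield a truncated demethylase.

Would that fragment do enough to matter? The zinc fingers provide sequence-specific DNA binding, so many targets should lose REF6 regardless, and the mutant can have a convincing phenotype. However, REF6 can also be recruited by partner transcription factors, including floral MADS-domain proteins, which makes residual function particularly plausible in buds. It needn't be large, either. A gene that would fall 2.5-fold in a null but falls 1.7-fold here disappears from our list, and many responsive genes will lie near the cut-off.

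We should also consider errors in the other direction. A NOISeq probability of 0.8 is not a controlled false discovery rate, and two replicates of mixed-stage buds will admit some false calls. The twofold requirement limits these, while the probability filter also discards real changes in weakly expressed genes, so we can't rely on them to make up the shortfall.

Our count will most likely underestimate the number of genes changing twofold on complete loss of REF6, because ref6-1 is probably a partial loss of function. The size of the gap needs a test. We should inspect read coverage on both sides of the insertion, remembering that transcript doesn't prove protein, and sequence a CRISPR deletion of the catalytic domain or whole gene alongside. Until then, we should describe the list as genes altered in ref6-1.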